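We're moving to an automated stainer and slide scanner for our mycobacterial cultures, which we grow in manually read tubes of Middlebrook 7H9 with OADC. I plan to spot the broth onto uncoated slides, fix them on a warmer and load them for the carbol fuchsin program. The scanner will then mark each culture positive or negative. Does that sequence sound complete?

Broth smears that have only been heated survive staining poorly, so expect your scanner to undercount and miss positives. UV-C leaves many more bacilli on view and turns OADC's albumin into a wash-resistant film. Entrapment in that film is the leading explanation for the gain, although the light might also attach cells directly.

Try 10 minutes at around 3.5 mW/cm² on uncovered smears, or upwards of 4 hours under a cabinet's germicidal bulb. Run paper-shielded duplicates through your stainer to check the dose, and put UV-C between the warmer and the stainer.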